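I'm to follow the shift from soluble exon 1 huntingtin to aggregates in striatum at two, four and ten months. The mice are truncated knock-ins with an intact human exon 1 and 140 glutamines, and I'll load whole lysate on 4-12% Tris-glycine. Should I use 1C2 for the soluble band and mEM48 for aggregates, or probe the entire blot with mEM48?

Dividing the work sounds sensible, but it assigns each probe a job by reputation and nominal target. Knowing what a probe binds doesn't establish that it will find that site in every molecular setting. And if one of two pools is under-detected, the balance tilts falsely towards the other.

The soluble pool is the one at risk here. Despite all those glutamines, 1C2 can miss the short fragment at endogenous levels, though nobody has proved why. I'd see aggregates with little before them, and conclude that the protein becomes insoluble much earlier than it does.

So I'll use mEM48 throughout, since it picks up both forms, and titrate from 1:50. I'll transfer the whole gel, stacking region included, to nitrocellulose, because PVDF can lose the fragment and would add to the same bias. The soluble band should be around 50 kDa, though it can be around 100 kDa on Tris-acetate. Reports from other groups are mixed, so my first blot will compare the antibodies on two-month tissue, flanked by wild type and an exon 1 transgenic with a matching repeat.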